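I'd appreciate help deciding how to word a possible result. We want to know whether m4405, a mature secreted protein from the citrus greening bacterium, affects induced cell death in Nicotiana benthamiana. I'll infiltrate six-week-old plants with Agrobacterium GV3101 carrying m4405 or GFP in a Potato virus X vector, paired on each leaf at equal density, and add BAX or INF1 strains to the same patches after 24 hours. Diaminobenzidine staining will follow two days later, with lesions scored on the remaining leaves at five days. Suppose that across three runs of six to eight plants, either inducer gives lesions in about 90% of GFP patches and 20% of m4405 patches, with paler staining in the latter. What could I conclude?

Let's start with what each patch has been through. A first infiltration can trigger defences that hinder a second round of Agrobacterium delivery, so we might worry that the inducers never got going. But our GFP patches had the same wounding, bacterial density, vector and delay, and 90% still died. For that effect to explain a drop to 20%, it would have to be far stronger on the m4405 side, which would itself be an effect of that construct.

Next, we can ask whether m4405 lowers inducer production rather than interrupting the death response. Nothing here particularly suggests that, but both inducers arrive by the same route, so we should leave the mechanism open. An immunoblot for BAX and INF1 before tissue collapse would support a stronger claim. The paler staining fits with less hydrogen peroxide, though that could be either a cause or a consequence of less death.

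So we can write: "Transient expression of mature m4405 suppressed BAX- and INF1-induced cell death in N. benthamiana, reducing lesion incidence from about 90% in paired GFP controls to about 20%, with reduced hydrogen peroxide accumulation as indicated by diaminobenzidine staining." That makes m4405 a candidate cell-death-suppressing effector, with its role in citrus still to be tested.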